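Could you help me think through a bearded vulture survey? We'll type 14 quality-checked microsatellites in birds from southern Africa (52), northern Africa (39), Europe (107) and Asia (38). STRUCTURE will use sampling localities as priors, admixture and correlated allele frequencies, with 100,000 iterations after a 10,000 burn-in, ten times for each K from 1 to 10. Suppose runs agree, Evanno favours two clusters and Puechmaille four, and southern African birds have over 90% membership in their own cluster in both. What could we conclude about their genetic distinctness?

Let's start with what could give us a southern African cluster if those birds weren't really distinct. We've allowed admixture, and the regional populations may now be quite separate. But that model only permits mixed ancestry. If populations are discrete, it can estimate very little mixing and assign birds almost entirely to one cluster. Any mismatch would tend to blur the groups, so it is a poor explanation for membership above 90%.

Next, we've supplied localities as priors, so could we just be getting our labels back? STRUCTURE estimates how informative those labels are from the genotypes and gives them little weight when the two disagree. The prior can sharpen weak structure, which means we shouldn't treat 90% as a measure of how large the divergence is. It is unlikely, though, to invent the same well-separated group across agreeing runs with fourteen sound loci and 52 southern birds.

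Then we have two clusters versus four, with Europe sampled most heavily. Evanno tends to pick the uppermost split, and uneven sampling can merge smaller groups. Puechmaille's estimators are designed to cope with that imbalance and often recover finer divisions. The disagreement would matter if southern Africa merged with another region at one of those values. Here it stays separate at both, so our uncertainty concerns how the remaining birds divide.

We can conclude that the southern African birds form a genetically distinct population among those sampled, separating at the broadest level of structure, consistent with restricted gene flow. We'd show both K = 2 and K = 4 and state that locality priors were used. This supports treating them as a separate management unit, although clustering alone doesn't establish how long they have been isolated, whether they are locally adapted, or whether they merit subspecies status.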